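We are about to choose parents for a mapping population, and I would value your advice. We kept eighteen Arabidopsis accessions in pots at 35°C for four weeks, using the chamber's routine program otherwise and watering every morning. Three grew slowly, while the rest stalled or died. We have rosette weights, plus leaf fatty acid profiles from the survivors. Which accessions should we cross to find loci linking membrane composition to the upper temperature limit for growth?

Hold off on crossing until you have checked that run's humidity record. If it was near 60%, your ranking may partly reflect tolerance of dry air, and you could spend a year mapping water balance. Morning watering does not remove the high evaporative demand. With humid air, Arabidopsis can produce leaves up to about 36°C, so your failed accessions may never have reached their temperature limit.

Rescreen at 35°C with relative humidity continuously at 80% or more, measuring both next to the plants. Start seedlings with a week at 17°C, and include cool controls at a comparable vapor pressure deficit. Also grow a set at 35°C and your original humidity. The evidence for the exact threshold is slim, and this will reveal which failures humid air prevents.

At 25–30 days, score growth and repeat the fatty acid analysis on expanded leaves, since profiles from struggling survivors may not represent acclimation. Choose parents that still differ in growth and lipids under humid heat, and score their descendants under those same conditions. Make the crosses near 22°C, because plants at 35°C are unlikely to set seed.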